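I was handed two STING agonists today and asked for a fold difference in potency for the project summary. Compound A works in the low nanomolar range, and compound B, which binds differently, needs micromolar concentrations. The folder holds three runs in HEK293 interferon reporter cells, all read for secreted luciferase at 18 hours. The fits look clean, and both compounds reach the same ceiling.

I could just divide the EC50s, but this reporter accumulates. If one compound acts more slowly, its EC50 may still be falling at 18 hours while the other's has nearly stopped. The answer could then change tenfold or more with the sampling time, and nothing in this folder would show it. What I need most is curves at other times.

First, I'll run both full titrations at 8 and 24 hours with matched cell density, medium and solvent. I'll widen the series to allow for a 100-fold shift and make sure the weaker early signal still defines a top and a bottom.

Second, I'll work out R(t) = EC50_B(t) / EC50_A(t) for each time and S = EC50(early) / EC50(late) for each compound. R changes by S_A / S_B. Each independent run gives me one log(S_A / S_B), and I'll test those values against zero. If they differ from it, I'll add times to find out whether R flattens.

Third, I'll measure phospho-STING against a loading control at 0, 0.5, 1, 2, 4 and 6 hours. The doses must be equally effective, so I'll use each compound's EC80 and write down that I took it from the 24-hour curve.

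Fourth comes the summary. Comparable shifts let me give one ratio for 8 to 24 hours. Otherwise, I'll list the ratios by time without calling any definitive. If the summary is due first, I'll label the existing value as an 18-hour result and state that the gap could be far different earlier or later.

Should A lag, I mustn't jump to blaming its binding mode. It is so dilute that it might simply bind or build up in cells slowly. Nor can I borrow a correction factor, since there is little evidence on how these shifts carry across compounds or cell lines.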